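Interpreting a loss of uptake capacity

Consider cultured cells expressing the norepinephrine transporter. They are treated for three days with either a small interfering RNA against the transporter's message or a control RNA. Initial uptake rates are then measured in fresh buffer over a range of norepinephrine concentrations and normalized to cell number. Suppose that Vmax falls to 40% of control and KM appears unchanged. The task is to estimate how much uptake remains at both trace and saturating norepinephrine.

With a reversible inhibitor, this pattern would call for IC50 measurements at low and high substrate, because substrate can enrich a conformation that the inhibitor binds more tightly. Here the treatment acts on messenger RNA. It reduces the number of transporters, and the assay contains no inhibitor whose binding could depend on conformation.

The ordinary interpretation therefore holds. Insert the reduced Vmax and the shared KM into v = Vmax[S]/(KM + [S]). Dividing by the control rate cancels the substrate term, leaving about 40% of control uptake at either concentration.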